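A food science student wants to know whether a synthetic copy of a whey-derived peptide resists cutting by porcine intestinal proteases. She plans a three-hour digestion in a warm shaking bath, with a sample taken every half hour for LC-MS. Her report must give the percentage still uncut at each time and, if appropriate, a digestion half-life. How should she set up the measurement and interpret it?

**1. What should she do before selecting ions?**

She should run full scans of the digest at zero and three hours, covering the peptide's charge states and likely fragments. She should look for oxidized full-length peptide as well as cleavage products. Each oxygen adds 16 Da, moving a doubly charged ion up by 8, so a window set on the original ion would count an oxidized chain as digested. Human Elabela-32 is known to do this with rat neprilysin, becoming as much as nearly half oxidized in two hours without detectable cleavage. Her scans will show whether the risk applies to her digest. If her peptide has a disulfide loop, a cut inside it adds 18 Da without releasing fragments, and she should reduce the disulfide to resolve any ambiguous shift.

**2. If oxidized peptide appears, how does she calculate the percentage uncut?**

She adds a fixed amount of internal standard to each quenched sample and records its area S, the unmodified area U and the total oxidized full-length area O. She then calculates:

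Percentage uncut = 100 × [(U + O)/S at time t] / [(U + O)/S at time zero].

Measuring O in the digest itself works whatever causes the oxidation. To correct from an enzyme-free blank instead, she would first have to incubate blank and digest side by side and scan both promptly. Only an equal rise in oxidation would justify that correction.

**3. How does she decide what to report?**

She checks the total against the fragments, since the sum assumes similar signals per mole. If it drifts as oxidation rises and no fragments appear, she should first try calibrating with an oxidized standard. If oxidation stays negligible, or fragments quantitatively explain the loss, U alone is sufficient. She reports no detectable cleavage for a steady total without fragments, and fits a digestion half-life when the total falls as fragments build up.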